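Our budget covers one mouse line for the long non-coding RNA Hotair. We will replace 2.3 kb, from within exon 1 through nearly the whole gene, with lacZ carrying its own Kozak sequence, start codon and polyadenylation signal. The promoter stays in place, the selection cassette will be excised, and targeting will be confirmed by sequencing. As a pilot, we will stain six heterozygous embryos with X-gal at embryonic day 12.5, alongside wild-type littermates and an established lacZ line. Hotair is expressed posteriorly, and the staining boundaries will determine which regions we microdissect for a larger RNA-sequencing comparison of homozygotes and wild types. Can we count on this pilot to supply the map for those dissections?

Let's start with whether the allele can make enzyme at all. A non-coding transcript offers no reading frame to borrow, but your lacZ brings its own translation start and polyadenylation signal. The promoter remains, and excising the cassette removes interference from a second one. Stain penetration is becoming limiting around day 12.5, though the tail and limb buds are thin enough to be accessible, and the wild types will show background.

Then there's the stability of beta-galactosidase. It can persist for a day or two, so blue tissue may include cells that have already switched Hotair off. That could blur a boundary, but those cells may still carry consequences of its loss, so I wouldn't reject the map for that alone.

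How much enzyme will there be, though? Hotair is a low-abundance RNA, and you have one reporter copy. Suppose that gives one to a few messages per cell, each yielding a few hundred protein chains a day. With four chains per enzyme, that's tens to hundreds of active molecules, which is around where I'd expect X-gal detection to become marginal. A more stable lacZ message could lift it comfortably, while losing regulatory sequence within the 2.3 kb could lower it or shift the pattern. Sequencing settles neither possibility.

And marginal staining is particularly awkward when you want boundaries. If expression tapers, the blue edge marks where the enzyme drops below detection, and it moves with staining time. You could get a convincing posterior patch that omits much of the real domain, or no stain at all. Six embryos would share that bias, and the established line only shows that the chemistry works at its own expression level.

So the pilot may well work, but I wouldn't count on it alone. Make the line and stain as planned, add a sensitive Hotair RNA in situ hybridization on stage-matched wild types, and set the dissection boundaries from that endogenous signal.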